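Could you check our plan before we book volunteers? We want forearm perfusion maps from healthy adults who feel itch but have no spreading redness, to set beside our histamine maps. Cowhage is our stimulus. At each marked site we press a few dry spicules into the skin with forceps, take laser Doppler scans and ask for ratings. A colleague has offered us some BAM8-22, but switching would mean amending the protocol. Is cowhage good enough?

Yes, keep it. Cowhage causes trouble when its extract is injected, which produces a large axon-reflex flare, probably by reaching deeper mechano-insensitive C-fibres. That is when you would switch to β-alanine or low-dose BAM8-22. You are pressing in dry spicules, which act superficially and give itch with very little flare, so there is no reason to amend the protocol.

Space the applications at least 10 minutes apart on separate volar sites, and include inactivated spicules as a control. Scan at baseline and again at 1.5 and 3.5 minutes. Ask for separate 0–10 itch and pain ratings every 10 seconds for 6 minutes.

For each scan, multiply the number of pixels above baseline noise by the pixel area, and keep the larger of the two results. Expect something near 1 cm². That is also the usual starting threshold for widespread flare, and a purely local response can slightly exceed it, so judge borderline maps against your control and histamine sites. After a short pilot, collect the series, reviewing any trial with spreading flare or peak itch below 1.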